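A fly geneticist would naturally assume that a nerve-blocking protein, once inactivated, leaves behaviour alone. Yet larvae carrying the inactive form can follow scents poorly, perhaps through indirect toxicity, so the working blocker's total effect looks smaller beside them.

A molecular biologist places similar trust in a published "neutral" RNA insert. It can harbour a short motif that represses splicing at a nearby site, and real repressors measured against it are then dismissed as inert.

Each yardstick has already moved the way the treatment will.

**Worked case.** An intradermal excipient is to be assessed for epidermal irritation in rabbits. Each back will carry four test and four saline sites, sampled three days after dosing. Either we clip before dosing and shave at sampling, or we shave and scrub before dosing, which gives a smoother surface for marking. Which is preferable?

One option gives the controls a potentially active treatment, which would eat into the measurable difference. Early shaving and scrubbing could act like the inactive protein or the unnoticed motif, raising saline scores until an irritant passes as bland.

Choose clipping, provisionally. Days after a shave and antiseptic scrub, apparently normal horse skin can still contain microscopic ulcers and inflammatory cells. Neither that injury nor the advantage of postponing the razor can be assumed in rabbits. Pilot both preparations without injections, and compare them blind with untouched skin on day three. Adopt one that leaves the epidermis intact, and retain untouched and preparation-only sites in the main experiment.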